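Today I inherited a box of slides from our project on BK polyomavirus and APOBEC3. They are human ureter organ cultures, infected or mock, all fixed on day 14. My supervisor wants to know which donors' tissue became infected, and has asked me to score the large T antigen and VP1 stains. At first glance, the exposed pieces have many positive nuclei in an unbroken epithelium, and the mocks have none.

Does day 14 cause me any trouble? It would if I were judging APOBEC3 induction, which shows up mainly beside extruding cells and calls for fixation at around three weeks. But my question is whether infection took, and both viral proteins can be readily seen by two weeks. These slides suit the job. I will check the staining controls, count positive urothelial nuclei as a fraction of the total at several levels, and compare each donor with its mock. Clear nuclear staining above that background counts as infection, and no later harvest is needed.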